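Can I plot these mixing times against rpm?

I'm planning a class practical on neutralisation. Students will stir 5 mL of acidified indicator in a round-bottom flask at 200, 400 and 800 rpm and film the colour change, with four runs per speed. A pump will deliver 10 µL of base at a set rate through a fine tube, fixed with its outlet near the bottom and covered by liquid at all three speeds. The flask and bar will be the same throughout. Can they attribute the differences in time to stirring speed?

Yes, they can. Speed is the only setting you are changing, and the ordinary plot answers your question.

Comparisons like this can mislead when the reagent drips from above and the distance it falls varies between runs. In a flask of aqueous ethanol of this size, at 400–800 rpm, a fall of 3.5 cm can shorten mixing as much as doubling the speed, or more. A student holding a pipette at different heights could then credit the stirrer with a change that came from their hand.

Your outlet stays at one place beneath the liquid. No drop falls, and the base enters at the same position and rate every time, so that problem does not arise.

Have the students use the same colour endpoint for every video and divide the frame count by the frame rate. They should plot all four times at each speed, together with the mean, and read differences larger than the spread as the effect of stirring speed in this apparatus.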